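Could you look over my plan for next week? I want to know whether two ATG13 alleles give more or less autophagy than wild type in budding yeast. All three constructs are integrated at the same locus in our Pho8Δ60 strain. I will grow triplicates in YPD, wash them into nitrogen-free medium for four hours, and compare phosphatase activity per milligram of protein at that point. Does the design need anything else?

Your design suits the question. An active mutant can be overlooked when Pho8Δ60 is measured in fed, dividing cells, and a marginal result there calls for a comparison under hydroxyurea arrest. Your cells will spend four hours without nitrogen, where they barely divide and the ordinary assay reveals both hyperactive and defective alleles. You therefore have no need for hydroxyurea. Take a sample before the shift for a baseline, starve all strains identically, and compare each allele with the wild-type construct. Run the standard assay as planned.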